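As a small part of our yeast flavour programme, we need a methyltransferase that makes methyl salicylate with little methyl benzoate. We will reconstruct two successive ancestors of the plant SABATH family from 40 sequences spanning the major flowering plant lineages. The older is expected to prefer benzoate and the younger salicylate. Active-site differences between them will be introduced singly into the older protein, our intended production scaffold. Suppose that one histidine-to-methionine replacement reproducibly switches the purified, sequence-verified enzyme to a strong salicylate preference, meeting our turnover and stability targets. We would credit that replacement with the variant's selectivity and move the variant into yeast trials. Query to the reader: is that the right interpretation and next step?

The obvious target for criticism is the reconstruction. Forty sequences spread across flowering plants will leave some ancestral residues uncertain, and a different alignment or tree could yield a different older protein. That would matter for a claim about how salicylate preference evolved. Here the older protein is a physical production scaffold, and its usefulness does not depend on whether it ever existed in a plant.

Background dependence is the next candidate. A substitution can work in one ancestor and fail in another because of interactions with surrounding residues. But this replacement is being tested in the very scaffold that will be used, and parent and variant differ at a single position. With the sequence verified and the switch reproduced in purified enzyme, that comparison supports causation directly. It need not show that the same change would convert other SABATH enzymes, or that it explains every difference between the two ancestors.

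An apparent gain in selectivity can also come from damaging an enzyme so that one activity falls below detection while the other barely survives. Meeting the turnover and stability targets disposes of that concern. Whether the methionine improves salicylate handling or mainly disfavours benzoate is a mechanistic question whose answer would not change the choice of variant.

Finally, the product ratio in yeast will depend on expression and the intracellular supply of the two acids, as well as on intrinsic preference. Nothing stated suggests an obstacle there, and measuring performance in the host is precisely what the proposed trials are for.

Yes, both the interpretation and the next step are sound. On the supposed results, I would confidently credit the histidine-to-methionine replacement with the salicylate selectivity of this scaffold. Move the variant into yeast trials as proposed.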